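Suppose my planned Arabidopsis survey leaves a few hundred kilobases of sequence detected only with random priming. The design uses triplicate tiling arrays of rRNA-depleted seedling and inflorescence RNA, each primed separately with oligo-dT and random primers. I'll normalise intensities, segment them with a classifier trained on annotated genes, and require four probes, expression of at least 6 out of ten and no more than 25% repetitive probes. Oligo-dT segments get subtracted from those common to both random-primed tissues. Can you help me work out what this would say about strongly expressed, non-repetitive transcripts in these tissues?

Random priming detects RNA with or without a poly(A) tail, so the remainder represents candidate non-polyadenylated transcription. A few hundred kilobases is roughly one percent or less of the tens of megabases normally transcribed in Arabidopsis.

Could a classifier trained on annotated genes overlook tailless transcripts? It might miss weak or very short ones, but your filters exclude those anyway. An abundant RNA spanning four probes gives a run of high intensities regardless of its tail, and both preparations get the same analysis.

The result would mean that, apart from rRNA, nearly all strongly expressed, non-repetitive sequence shared by these tissues is represented in polyadenylated RNA, with only a small fraction apparently lacking tails.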